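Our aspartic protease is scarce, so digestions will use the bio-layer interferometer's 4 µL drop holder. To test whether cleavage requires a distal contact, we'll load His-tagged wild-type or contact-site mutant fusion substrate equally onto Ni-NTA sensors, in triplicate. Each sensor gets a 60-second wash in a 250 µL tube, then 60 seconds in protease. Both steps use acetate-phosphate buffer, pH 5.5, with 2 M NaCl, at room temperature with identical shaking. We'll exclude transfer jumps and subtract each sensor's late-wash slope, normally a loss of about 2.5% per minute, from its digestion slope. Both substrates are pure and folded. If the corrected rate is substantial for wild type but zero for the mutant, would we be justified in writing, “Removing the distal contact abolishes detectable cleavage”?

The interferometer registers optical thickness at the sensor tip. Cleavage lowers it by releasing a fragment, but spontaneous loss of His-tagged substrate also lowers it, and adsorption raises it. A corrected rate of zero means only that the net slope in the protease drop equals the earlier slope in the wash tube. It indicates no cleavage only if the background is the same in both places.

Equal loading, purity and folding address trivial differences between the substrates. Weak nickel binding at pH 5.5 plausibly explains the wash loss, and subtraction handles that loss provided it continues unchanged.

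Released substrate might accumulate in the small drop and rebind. The issue is then whether a loss measured in 250 µL still applies in 4 µL. The wash slope is a net rate, release minus recapture, and matching the buffer and shaking does not match how readily protein escapes from the tip. Greater recapture would reduce the background without hiding proteolysis, because the fragment released by cleavage carries no tag.

First principles give the likely direction but cannot establish the size. That has been measured experimentally: at about this pH, net leaching essentially ceases once the sensor enters the drop. The supporting evidence is modest, and rebinding remains a probable cause that has not been demonstrated.

Subtracting the tube slope would therefore remove about 2.5% per minute of real signal. A corrected rate of zero means that the mutant kept declining at that pace in the drop, which most likely reflects cleavage. Triplicates would simply repeat the error, making a slowed reaction look abolished.

The proposed sentence is not justified. After the tube wash, each sensor should spend 60 seconds in a fresh 4 µL drop of matched buffer before digestion, and that slope, expected to be nearly level, should serve as its background. If the mutant falls faster in protease but more slowly than wild type, report that removing the contact reduces cleavage.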